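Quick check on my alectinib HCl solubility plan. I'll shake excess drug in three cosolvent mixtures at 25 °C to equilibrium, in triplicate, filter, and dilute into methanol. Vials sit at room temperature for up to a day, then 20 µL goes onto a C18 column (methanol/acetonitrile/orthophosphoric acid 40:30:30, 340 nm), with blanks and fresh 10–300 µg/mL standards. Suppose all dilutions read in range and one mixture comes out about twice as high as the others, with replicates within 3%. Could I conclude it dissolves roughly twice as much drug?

My first thought is the day spent in methanol, since any loss there would be measured against fresh standards. Alectinib has a ketone, an aromatic nitrile, an indole-type nitrogen and tertiary amines, but no ester or similarly easy target for methanol at room temperature. The little acid brought in by the salt won't change that. Light could cause slow oxidation, but to create a twofold gap, some vials would have to lose about half their drug while others lost almost none. With all of them diluted into the same solvent, that is implausible. Tight caps take care of evaporation.

Next I wonder about the filter and vial walls, because a lipophilic amine can stick to both. The filter meets the saturated solution before dilution, however, and since even the diluted samples contain at least 10 µg/mL, the filtrates are reasonably concentrated. Losing half the drug so consistently is unlikely, particularly with cosolvent present and the first portion of filtrate discarded. Methanol should keep the diluted drug dissolved, and the acidic, largely organic mobile phase should tolerate a 20 µL injection. Common cosolvents absorb little at 340 nm, and the blanks would reveal interference.

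Finally, I consider what the mixtures do to the excess solid. A hydrochloride can convert partly to free base or form a solvate, depending on pH and solvent. That would affect why one mixture holds more, and which solid the value describes, but the measured drug would still really be in solution. Final pH and powder diffraction would matter if you wanted to attribute the value to a particular crystal form.

So yes, after applying each dilution factor, you could conclude that this mixture dissolves roughly twice as much drug at 25 °C. Report the concentrations with the solvent compositions, stating whether they are expressed as salt or free base.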